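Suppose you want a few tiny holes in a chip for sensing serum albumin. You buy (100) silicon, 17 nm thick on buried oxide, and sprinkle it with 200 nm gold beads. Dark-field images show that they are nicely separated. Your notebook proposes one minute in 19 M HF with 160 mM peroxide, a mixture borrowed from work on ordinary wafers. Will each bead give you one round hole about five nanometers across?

Look at that thickness: seventeen nanometers, and then oxide. Your bead has almost nowhere to descend. With that much peroxide it can skate sideways, probably because the oxidant keeps the reaction going after the downward route closes. You get a slit less than ten nanometers wide and perhaps micrometers long.

Now, you may object that HF makes up 99 percent of the two reagents by moles, and anything over 70 should drill straight. That rule belongs to thick wafers. Here you need to bring the peroxide down to about twenty millimolar and leave the HF strong.

So take 160 volumes of water, 320 of 49% HF and just one of 30% peroxide, freshly mixed. Cover any backside oxide and etch for a minute. Use only 10–20 microliters, with full HF protection, because a small splash can kill. Beads this large should detach, leaving pores of four to five nanometers.

The evidence for this setting is narrow, so sacrifice a chip. Scan several micrometers by SEM, and look optically for circular oxide undercuts. If you still see slits, halve only the peroxide.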